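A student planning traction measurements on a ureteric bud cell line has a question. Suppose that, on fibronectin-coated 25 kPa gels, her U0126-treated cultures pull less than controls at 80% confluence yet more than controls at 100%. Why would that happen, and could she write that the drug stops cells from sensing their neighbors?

**What produces the reversal?** The controls do. In this system they pull nearly three times as hard at 80% as at 100%, while inhibited cells stay at an intermediate level.

**Is failed sensing the cause?** Faulty mechanical sensing at junctions and focal adhesions is possible but unproven. Even the control difference might reflect culture runs rather than confluence.

**What should she do?** She should measure both groups at both coverages concurrently, using one passage, one gel batch and equal timing, then repeat independently and report which group's absolute traction changes.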